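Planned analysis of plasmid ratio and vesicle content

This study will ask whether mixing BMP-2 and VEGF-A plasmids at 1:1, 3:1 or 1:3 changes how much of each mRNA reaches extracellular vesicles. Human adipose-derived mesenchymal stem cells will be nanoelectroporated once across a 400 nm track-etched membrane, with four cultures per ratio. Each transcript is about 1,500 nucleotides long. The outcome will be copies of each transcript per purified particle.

The outcome depends on when medium is collected. In this system, vesicle mRNA is highest about 8 h after poration and then declines rapidly, while particle release peaks around 12 h and cellular mRNA stays elevated beyond a day. A 24 h pool would therefore lower copies per particle by including poorly loaded late vesicles. Neither cellular expression nor particle counts will be used to time the harvest. For all twelve cultures, collection will begin immediately after poration and end at 16 h, and the ratios will be compared on those pools.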